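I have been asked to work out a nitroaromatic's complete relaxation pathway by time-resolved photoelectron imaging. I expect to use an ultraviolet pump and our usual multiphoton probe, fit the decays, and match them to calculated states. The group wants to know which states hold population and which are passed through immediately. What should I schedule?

I should schedule broadband transient absorption at the same pump wavelength. Seeing singlets in my images won't prove that I can see everything afterward. Nitrobenzene excited at 267 nm has a step of some picoseconds in solution that gas-phase multiphoton imaging overlooks, conceivably because a triplet needs more energy to ionize efficiently. My compound may or may not behave likewise. To check, I'll probe 340–750 nm in an alkane and an alcohol, starting around 10 mM, and look for an extra component. Until then, I won't describe any absent step as immediate.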